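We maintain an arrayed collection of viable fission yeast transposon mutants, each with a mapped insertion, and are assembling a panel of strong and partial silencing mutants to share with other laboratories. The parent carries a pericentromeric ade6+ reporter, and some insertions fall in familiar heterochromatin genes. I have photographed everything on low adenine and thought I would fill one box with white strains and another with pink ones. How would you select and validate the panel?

Fill both boxes according to how well the strains grow when adenine is left out. Your white box would probably be fine, since colour and growth do about equally well for strong defects. The pink box could hold many strains with normal silencing. Among deletion mutants, intermediate growth is around four times richer in known silencing genes than intermediate colour, possibly because many mutations affect pigment in other ways. That explanation is untested and the evidence is limited, so step 6 checks whether the advantage holds for your insertions.

1. Prepare PMG agar with every required supplement except adenine. Prepare a second batch with adenine to identify mutants that grow badly anyway.
2. Pin each mutant four times on both media. Include the parent, clr4Δ as a strong control and sir2Δ as a mild control.
3. Incubate at 32°C for about five days, choosing the time when sir2Δ separates from the parent.
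4. Rate colony size without adenine as 1 for strong, 2 for intermediate, 3 for slightly above the parent and 4 for the same as the parent.
5. Take every strain rated 1 or 2. This is the decision that matters most. Record colour alongside, but neither require paleness nor hold slots for pink strains.
6. For each growth class and each colour class, divide the number of strains disrupted in known silencing genes by the total. Compare the readouts, extend the list until known genes stop appearing, and confirm that mild ones are included.
7. Verify insertions by PCR, both in candidates and in expected mutants that failed to score.
8. Measure native centromeric transcripts by RT-qPCR, looking for at least twice the parental level. Test negatives with ura4+ at the same site to distinguish adenine-specific artefacts from general reporter effects.

Tell recipients that the panel may omit very weak defects and does not cover essential functions or enhanced silencing.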